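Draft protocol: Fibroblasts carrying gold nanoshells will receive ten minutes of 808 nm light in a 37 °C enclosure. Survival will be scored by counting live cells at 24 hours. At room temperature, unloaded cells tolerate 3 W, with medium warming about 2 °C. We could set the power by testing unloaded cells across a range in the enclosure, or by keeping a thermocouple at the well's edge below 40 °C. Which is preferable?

Comments: Nanoshells can distort absorbance assays, but counting avoids that.

The thermocouple option monitors one place to protect another. Any discrepancy matters more as the baseline approaches the danger level. Illuminated fibroblasts could exceed 41 °C while the edge reads safe, inflating the apparent nanoshell effect.

Mouse tumour lines can tolerate three- to fivefold less power at 37 °C despite similarly slight bench warming, probably through this combination. Fibroblasts need their own check, so take the first option and presume 3 W harmful meanwhile.

1. Irradiate unloaded cells in the enclosure at 0.3, 0.6, 0.9, 1.2, 2 and 3 W.
2. Compare 24-hour counts with unirradiated wells enclosed equally long.
3. Use a power below the first fall, retaining 90% survival across three runs.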